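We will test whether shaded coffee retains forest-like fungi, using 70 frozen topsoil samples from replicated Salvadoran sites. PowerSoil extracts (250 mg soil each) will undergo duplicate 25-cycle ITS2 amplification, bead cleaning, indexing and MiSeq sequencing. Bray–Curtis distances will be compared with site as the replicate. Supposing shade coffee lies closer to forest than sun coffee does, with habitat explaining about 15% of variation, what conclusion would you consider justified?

My first thought is whether stray fungal DNA from kits or handling could make the habitats seem to share taxa. To shift Bray–Curtis distances, which are driven by abundant taxa, it would need to supply a substantial share of reads and affect the habitats unevenly. With 250 mg of fungus-rich topsoil and only 25 initial cycles, native template should overwhelm it. It might add a few rare taxa, but I would not expect it to change the habitat ordering.

I also wonder whether the 15% partly reflects unequal spread, with sun sites simply being more variable. I would inspect dispersions and centroid distances, but a shade centroid consistently nearer the forest would support the reading. That effect size is respectable for something as patchy as soil fungi.

I would conclude that shade coffee supports a more forest-like soil fungal composition than sun coffee at these sites, with habitat accounting for a modest but meaningful share of variation. This is consistent with partial retention of the forest community, although it does not establish equivalence to forest, preserved function, or shade itself as the cause.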